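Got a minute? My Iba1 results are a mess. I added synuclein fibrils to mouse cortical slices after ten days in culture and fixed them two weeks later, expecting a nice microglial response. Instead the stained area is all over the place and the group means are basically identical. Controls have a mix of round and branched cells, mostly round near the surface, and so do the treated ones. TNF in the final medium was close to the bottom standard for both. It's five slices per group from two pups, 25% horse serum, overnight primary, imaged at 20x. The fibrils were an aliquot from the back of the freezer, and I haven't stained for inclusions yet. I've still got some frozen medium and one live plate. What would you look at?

I'd stain for inclusions first, because you don't yet know that the fibrils did anything. But my best bet for the messy Iba1 is the readout. Slice surfaces carry round, injury-activated microglia regardless of treatment, so small differences in imaging depth swamp an effect. Area can also stay flat as cells enlarge and retract their processes.

Try pSer129 synuclein with a neuronal marker on spare fixed slices, including controls. Two weeks may give only sparse neuritic inclusions, particularly with human fibrils in wild-type mouse tissue. Reimage Iba1 as confocal stacks at a consistent depth, say 15 to 40 µm down, and score cell density, soma size and branching blind. If staining fades in the middle, extend the primary to two or three days with 0.5% Triton, and add CD68.

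The fibrils are my next suspect. Storage at minus 20°C, repeated thawing or skipped sonication can all weaken seeding. Use a validated aliquot of mouse fibrils kept at minus 80°C, sonicate just before use, and apply it directly onto the slices. Check endotoxin too.

Low TNF at two weeks says little, since it usually peaks within the first day and feeds wash it away. I'd only assay the frozen medium if it includes early collections, adding IL-6 and CXCL1.

If the live plate is untreated, split its wells between vehicle, 100 ng/mL LPS and fresh fibrils. Collect medium at 6 and 24 hours, then keep the fibril and vehicle wells four weeks for inclusions. A response to LPS alone points to the fibrils or their dose, while no response to either points to the cultures or assay. If it's already seeded, give one control well LPS and let the rest reach four weeks.

Two pups makes this a pilot. Next time, use four to six, split each across treatments, and analyze by animal. I'd also wean to low-serum or serum-free medium before dosing, since 25% serum can alter baseline microglial activation.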